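A rat brain with no clots in it, a day after tiny fibrin clots were injected into its artery, suggests a botched injection. But such clots do lodge, and are then cleared by a route still unknown.

A lean larval fly gut is equally deceptive a day after dynamin, a protein needed for fat export, is blocked. Fat builds up for hours and then recedes, possibly because uptake fails too. In each case, a later process undoes the first.

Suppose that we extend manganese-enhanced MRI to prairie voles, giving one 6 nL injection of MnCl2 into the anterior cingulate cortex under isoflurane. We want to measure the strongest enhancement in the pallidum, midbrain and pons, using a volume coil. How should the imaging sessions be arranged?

A one-off input sets off a rise that nothing sustains, so turnover may erase it before we look. Tracer in a target corresponds to the lodged clots or stored fat, and a late session could make a real projection seem minor.

Do not schedule by distance. In mice, the locus coeruleus, in the pons, enhances by 6 h and fades by 24 h, probably because its source is spent. The nearer globus pallidus and substantia nigra go on gaining, possibly across synapses. Voles may differ, so test them.

1. Scan a few voles before injection and at 0.5, 2, 6, 12 and 24 h.
2. Check whether the injection site fades.
3. Plot each target relative to 30 min, extending the series if any is still rising.
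4. Keep the sessions that catch each target at its brightest.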